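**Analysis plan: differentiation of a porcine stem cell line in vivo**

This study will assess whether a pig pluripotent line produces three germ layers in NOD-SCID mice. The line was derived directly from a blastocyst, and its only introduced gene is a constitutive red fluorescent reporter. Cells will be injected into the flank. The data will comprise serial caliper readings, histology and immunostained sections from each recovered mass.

Grafts will grow uninterrupted to the standard approved endpoint. A special schedule would be warranted if self-renewal required doxycycline-driven reprogramming factors, since such grafts can regress when dosing ends. They need induction to nearly 10 mm, followed by collection about a week after dosing stops. This embryo-derived line contains no reprogramming transgenes, so that concern does not apply and animals will receive unmedicated water throughout. A mass will count as positive when histology and lineage staining identify ectoderm, mesoderm and endoderm among reporter-positive cells.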